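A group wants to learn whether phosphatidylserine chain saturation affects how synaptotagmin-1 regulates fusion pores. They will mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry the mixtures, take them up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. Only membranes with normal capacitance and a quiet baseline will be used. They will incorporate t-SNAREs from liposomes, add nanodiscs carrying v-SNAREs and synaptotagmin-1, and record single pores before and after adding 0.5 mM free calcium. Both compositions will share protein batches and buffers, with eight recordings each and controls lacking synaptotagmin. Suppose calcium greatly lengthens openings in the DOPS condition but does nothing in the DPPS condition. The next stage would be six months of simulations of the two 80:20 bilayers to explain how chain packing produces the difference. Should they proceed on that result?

Shared protein batches and buffers make a difference in reagents unlikely, and recording before and after calcium gives each membrane its own baseline. Eight recordings could establish a large effect, while the controls without synaptotagmin would show whether it needs the protein. The simulations, however, require something further, namely that both membranes really contain 20% phosphatidylserine.

That ratio is known only in the chloroform. DOPS is fluid at room temperature and disperses readily with DOPC in decane. DPPS has two saturated chains, melts above 50°C when hydrated, and is much harder to take up in an alkane at room temperature. The recipe calls for 6 mM of it. Some could remain on the glass, persist as fine aggregates, or stay in the solvent rim around the aperture while DOPC forms the bilayer.

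The quality checks would not detect this, because a nearly pure DOPC membrane has normal capacitance and a quiet baseline. Selecting well-behaved membranes might even favour those with the least DPPS. SNAREs could still open pores in them, but synaptotagmin depends on anionic lipid for its calcium-triggered membrane binding. A membrane short of phosphatidylserine would therefore be expected to show little response to calcium, which is exactly the proposed result. The small amount of lipid arriving with the t-SNARE liposomes cannot be relied on to make up the deficit.

A true effect of saturation remains possible, including segregation of DPPS into ordered domains. But simulations built at 80:20 would assume the composition in doubt. They would almost certainly find packing differences, and could provide a persuasive explanation for an effect actually caused by missing charge.

The group should not begin the six months on this result. They should first measure the surface potential of the painted bilayers themselves, for example through nonactin conductance, comparing both mixtures with pure DOPC. Depletion is plausible enough, though unproven, to warrant those few days. Comparable negative potentials would support proceeding, whereas a nearly neutral DPPS membrane would mean fixing the preparation and repeating the recordings.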